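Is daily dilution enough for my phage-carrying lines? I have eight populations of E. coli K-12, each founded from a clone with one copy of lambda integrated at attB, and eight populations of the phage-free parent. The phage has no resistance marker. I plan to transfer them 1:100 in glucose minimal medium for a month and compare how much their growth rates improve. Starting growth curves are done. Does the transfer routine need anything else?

**Best answer:** Your routine is fine as it stands.

Dilution alone becomes unreliable with a chronic phage that replicates outside the chromosome, such as unmarked M13. Its copy number drops as infection settles in, and some daughters probably receive no genome, so entire populations can end up producing no phage. People working with that system can add about 1% uninfected ancestor at each transfer to keep new infections going.

Your lambda is integrated at attB. It is copied and partitioned with the chromosome, and spontaneous curing is rare. Adding ancestral cells would bring unevolved genotypes into your lines and supply hosts for lytic growth, complicating the comparison for no benefit.

Move 2 µl of each culture into 198 µl of fresh medium daily, treating both sets identically. Keep the phage-free lines physically apart, since lysogens release some lambda spontaneously, and include medium blanks. Freeze samples weekly. At the end, confirm strain identity as you normally would, then measure evolved populations alongside their own revived founders and compare the gains, using each population as one replicate.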